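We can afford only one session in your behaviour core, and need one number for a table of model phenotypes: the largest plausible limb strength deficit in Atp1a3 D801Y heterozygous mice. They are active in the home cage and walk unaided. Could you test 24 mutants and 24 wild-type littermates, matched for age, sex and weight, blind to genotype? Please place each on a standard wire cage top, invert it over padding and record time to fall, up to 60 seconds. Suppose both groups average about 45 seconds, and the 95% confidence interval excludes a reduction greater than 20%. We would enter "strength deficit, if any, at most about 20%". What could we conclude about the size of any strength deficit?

The design is well protected against bias, and weight matching matters because each mouse supplies its own load. The harder issue is whether a limit on hanging time can become a limit on strength.

A mouse stays on the lid while its available force exceeds what its weight demands. Healthy mice can typically grip with a few times their body weight, and can also hook their paws over the bars. An animal able to hold three times its weight could lose a third of its strength and still have twice the force required. Normal walking does not exclude such a loss, since it also uses only part of the reserve.

Fatigue could rescue the argument, because a weaker mouse works nearer its maximum and should tire sooner. If every trial ended in exhaustion, time might be quite sensitive to weakness. But healthy mice can often hang for minutes, and these trials stop at 60 seconds. A drop in endurance from 180 to 70 seconds would be invisible.

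Does a mean of 45 seconds show that the animals are clear of that ceiling? Sixteen mice reaching 60 seconds and eight slipping or letting go at 15 give exactly that mean. Both genotypes could produce this pattern despite very different strength. Individual times would reveal how many reached the cap, but would not explain the early falls, and an Atp1a3 mutation could well alter coordination or activity. Even a narrow confidence interval therefore supplies no conversion from seconds to force.

The proposed result would support only the statement that mean hanging time, capped at 60 seconds, is reduced by no more than about 20%. It would argue against weakness so profound that mutants cannot support themselves, but the strength deficit could still be well above 20%.

Since there is only one session, I would spend it measuring peak force with a grip meter in the same blinded, matched animals. If variation between mice is around 15%, 24 per group would give a 95% interval of roughly nine percentage points either side of the difference. Enter the upper confidence limit from that test, labelled as the largest plausible deficit in peak grip force.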